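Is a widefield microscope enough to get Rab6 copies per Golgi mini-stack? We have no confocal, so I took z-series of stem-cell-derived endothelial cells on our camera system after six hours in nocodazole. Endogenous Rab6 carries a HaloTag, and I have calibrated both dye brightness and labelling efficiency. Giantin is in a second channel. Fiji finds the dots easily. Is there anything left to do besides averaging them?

Those dots form when microtubule loss leaves Golgi stacks scattered through the cytoplasm, and the stacks do not all end up alone. In endothelial cells, roughly half the dots may be stable pairs, which your optics blur into single objects. Averaging then gives about 1.5 times the content of a stack. At around 1.2 μm long, pairs slip through generous size filters and can survive watershed.

Widefield can work if you estimate how many stacks each dot holds:

1. Deconvolve, and check apparent sizes against beads of known diameter, since blur stretches lengths.
2. Build masks from giantin so that Rab6 abundance does not set the outlines. Leave adjoining pairs as one mask.
3. Extract the long axis L and integrated Rab6 intensity minus background. Review V-shaped masks manually, as partners often join at an angle.
4. Determine the single-stack length l, by electron microscopy if you can. Until then, use 0.6 μm.
5. Compute n = max(1, round(L/l)). Values of three or more should be uncommon, so examine them for overlap or leftover ribbon.
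6. Apply your molecule calibration. Within each cell, divide the total molecules in the accepted masks by their total n. This is the step that removes the bias.
7. Quote the fraction of masks with n = 2 beside the answer.

Then repeat with different thresholds and values of l, and report the spread. Watch for compact dots of double brightness, which could be pairs pointing along z. Also compare against the n = 1 dots alone. The n = 2 dots should be about twice as bright; if they aren't, they may be misassigned or differently composed, so list the two groups separately.

Other labs have had mixed results, so don't just divide by 1.5, and don't assume your six-hour treatment avoids pairs. Send a sample for super-resolution or electron microscopy, because length alone cannot prove that a long dot is two stacks.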